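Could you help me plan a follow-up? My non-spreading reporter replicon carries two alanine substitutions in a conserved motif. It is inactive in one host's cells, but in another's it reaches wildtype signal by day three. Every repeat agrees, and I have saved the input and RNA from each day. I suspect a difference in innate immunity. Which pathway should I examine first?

Going straight to immune pathways assumes that your permissive cells still contain the mutant. Wildtype revertants may have replaced it, and repeats would agree because the same selection recurs. How often this happens is unknown, so check your samples.

Remove template DNA, amplify the motif by RT-PCR alongside a control without reverse transcriptase, and sequence the input and each day's RNA. At the substituted bases, measure wildtype's share of total peak height. If it grows, the motif matters in both hosts. Confirm with a freshly isolated, verified clone, because stray wildtype behaves similarly.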